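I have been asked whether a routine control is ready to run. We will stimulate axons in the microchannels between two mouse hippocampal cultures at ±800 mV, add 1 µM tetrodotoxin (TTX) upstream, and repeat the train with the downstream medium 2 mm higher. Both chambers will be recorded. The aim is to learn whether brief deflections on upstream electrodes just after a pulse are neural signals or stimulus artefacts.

The drug goes in next to the structure being stimulated, and is capable of disabling it. In such an arrangement, a lost signal doesn't tell me where the block occurred. Upstream TTX does wipe out most evoked downstream responses, probably by getting into the channels, and that would ruin a measurement of forward transmission.

But does the site of block matter to our question? If the upstream deflections are neural, they depend on action potentials. They will disappear whether TTX stops those in the chamber or at the stimulating electrode. If they are electrical artefacts, they will survive either way. Seepage may well happen, but it can't swap those outcomes.

I'll approve the plan as written and compare upstream traces before and after TTX.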